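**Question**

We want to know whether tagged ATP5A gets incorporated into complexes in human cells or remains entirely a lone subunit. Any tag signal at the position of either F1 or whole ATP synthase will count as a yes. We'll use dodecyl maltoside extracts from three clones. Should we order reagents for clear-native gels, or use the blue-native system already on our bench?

**Best answer**

Reading association from a gel warrants some thought, because a separation can dismantle what it is supposed to display. Coomassie does sometimes break ATP synthase into F1 and Fo, so anyone measuring the fully assembled fraction should use clear-native gels.

That error matters when the conclusion depends on telling holoenzyme from free F1. You score both as success. ATP5A belongs to F1 and stays in it when the head detaches, so any splitting just moves your tag from about 610 kDa to about 390 kDa, and the answer remains yes.

Use your existing blue-native system, blot for the tag, and accept either band.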